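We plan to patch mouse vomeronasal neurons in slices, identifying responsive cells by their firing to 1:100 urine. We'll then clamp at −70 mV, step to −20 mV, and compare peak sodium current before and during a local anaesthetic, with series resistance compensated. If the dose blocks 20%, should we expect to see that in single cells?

Partial block in urine-responsive cells does make me pause, because a fraction of a very small signal gets lost in noise. Urine's own current is just 2–4 pA, which is why people measuring sensory block should seek the rare apical cells giving about 500 pA with 10 nM 17β-estradiol 3,17-disulfate.

But that problem requires a tiny current in the ratio, and yours comes from a voltage step. Sodium currents in these neurons are on the order of a nanoampere, so expect a plainly visible drop of one or a few hundred picoamperes. Keep urine for picking cells, and calculate block from the step responses as planned.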